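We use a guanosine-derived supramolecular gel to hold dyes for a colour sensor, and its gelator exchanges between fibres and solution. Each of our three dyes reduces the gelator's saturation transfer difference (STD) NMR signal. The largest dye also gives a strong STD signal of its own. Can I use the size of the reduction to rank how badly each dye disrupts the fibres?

No, because that ranking assumes the dyes compete for a limited set of sites. A fibre can take in extra molecules and grow, even when they are large and keep exchanging. A bigger free pool lowers gelator STD, but slower release from a more tightly bound network can too. Your apparent worst dye might be reinforcing the gel.

Compare each sample with a dye-free gel of identical gelator content. When the signals have settled, use fully relaxed proton NMR and a coaxial standard to obtain the solid fraction, 1 − visible concentration/total concentration. Next, look for rigid dye in the undried gel by carbon-13 cross-polarisation magic angle spinning NMR.

A dye with STD and broad carbon peaks has probably joined the fibres, and may stiffen them if solid gelator has increased. Weak dye STD alone suggests surface contact. Sharp peaks matching pure dye call for a diffraction check for separate crystals. Increased dissolved gelator is your warning of softening.

These patterns are not established across gelator families, so base the final ranking on measured storage moduli.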